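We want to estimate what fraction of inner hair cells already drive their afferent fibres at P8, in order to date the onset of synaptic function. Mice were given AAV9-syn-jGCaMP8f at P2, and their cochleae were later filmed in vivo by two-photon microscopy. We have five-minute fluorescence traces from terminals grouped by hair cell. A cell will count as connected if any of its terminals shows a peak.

Six days of viral expression may leave very little indicator in so small a structure. Consider what follows.

A terminal yielding N photons per sample has shot noise √N. A fractional rise a adds aN photons, making the signal-to-noise ratio a√N. Clearing two noise standard deviations therefore requires a > 2/√N. Quartering the brightness doubles the smallest detectable rise.

If events occur at rate r and a fraction p clear threshold, the observed rate is pr. Assuming independent events, a connected cell looks silent over time T with probability exp(−prT). Dim labelling thus mimics absent connections. Normalising to labelled terminals leaves p unchanged.

The remedy is to raise N. Measure the fraction in Snap25-GCaMP6s mice, or with NeuroD1-Cre driving GCaMP6f, where you can expect roughly ten times as many detections despite the older sensors. Count only cells with visible terminals, state T, and remember that p may still be below one.

Expression has not been isolated as the cause of this gap, so check whether your own rates fall with dimmer, noisier baselines.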